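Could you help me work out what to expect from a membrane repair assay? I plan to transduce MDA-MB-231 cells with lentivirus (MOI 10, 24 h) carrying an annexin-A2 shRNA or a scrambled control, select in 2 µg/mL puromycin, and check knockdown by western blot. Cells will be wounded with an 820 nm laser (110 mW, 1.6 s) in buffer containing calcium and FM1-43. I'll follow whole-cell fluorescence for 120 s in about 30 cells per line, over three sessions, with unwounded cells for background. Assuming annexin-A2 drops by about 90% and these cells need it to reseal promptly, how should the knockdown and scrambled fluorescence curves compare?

Let's start with what makes the light. FM1-43 is dim in water and bright in membranes, and it barely crosses an intact plasma membrane. Once we make a hole, it enters and stains the abundant internal membranes. Fluorescence climbs while the hole is open, then levels off after calcium-triggered repair cuts the supply. The late slope therefore tells us most about resealing.

What else could raise the signal? Endocytosis brings dye into intact cells, but over 120 seconds that should be small beside entry through an open wound, and our unwounded cells measure it. To hide a substantial repair defect, uptake in those cells would have to rival that in wounded ones, which is unlikely.

Could the hairpin impair repair through another gene? It could, and a scrambled control doesn't exclude sequence-specific effects. But both lines undergo the same transduction and selection, and we are assuming that annexin-A2 is needed and about 90% depleted. To overturn our prediction, an off-target effect would have to restore repair almost completely, which is improbable. A second hairpin or a rescue would strengthen a later claim of specificity without changing the expected curves. If annexin-A2 were dispensable, we would expect both lines to rise and plateau together, so the assay can distinguish the two outcomes.

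We should see both lines start near the same baseline and brighten from the wound site. Scrambled cells should level off at a modest intensity, roughly within the first minute or so. Knockdown cells should keep taking up dye for longer, with a steeper late slope and clearly higher background-corrected fluorescence at 120 seconds. They may plateau late if repair is merely delayed, or still be climbing if it fails, while unwounded cells stay nearly flat.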